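How can a film seem thicker without gaining any material? Measure it with a hovering pipette, as ion-conductance microscopists do, and put it on a highly charged support. The pipette flies closer to that support than to the weakly charged film, and the difference in clearance is added to the step.

Now consider biologists who score repeatable evolution by the fraction of mutated genes that two populations share. Give each population some short-lived mutations of its own, and the fraction falls, although the enduring changes match as well as ever. In both fields, something incidental has entered the number used for comparison.

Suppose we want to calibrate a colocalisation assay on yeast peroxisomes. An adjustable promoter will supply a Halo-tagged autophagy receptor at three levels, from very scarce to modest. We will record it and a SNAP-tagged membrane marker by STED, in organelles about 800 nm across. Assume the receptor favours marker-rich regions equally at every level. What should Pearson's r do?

Expression is our incidental variable, like the support's charge. The closer match is to those private mutations, because random detections add variation to one channel alone. Observed r is roughly the true r multiplied by the square root of the product of the channels' real variance fractions. Fractions of 0.8 and 0.2 would shrink 0.6 to 0.24. So expect r probably to climb with expression, imitating a tightening association.

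You may see perfectly well where a scarce protein sits in STED and still have no profile worth correlating. Give Halo to the membrane marker, since experience shows it labels more densely than SNAP, and use STED to draw the contour. Read the receptor along it as confocal GFP, accepting about 250 nm resolution. Begin at the lowest expression and repeat the series. If the signal is adequate, r should stay roughly level.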